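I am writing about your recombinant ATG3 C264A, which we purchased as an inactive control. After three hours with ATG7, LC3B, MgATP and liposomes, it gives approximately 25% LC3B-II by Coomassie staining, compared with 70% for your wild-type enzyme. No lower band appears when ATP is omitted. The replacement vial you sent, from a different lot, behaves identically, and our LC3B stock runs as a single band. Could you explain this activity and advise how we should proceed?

The lower band is most likely adenylated LC3B (LC3B-AMP) rather than LC3B-II. ATG7 makes this soluble intermediate from LC3B and MgATP without ATG3, and it can co-migrate with the lipidated form. C264A lacks the catalytic cysteine needed to accept LC3B, so the intermediate can accumulate. This fits both the ATP dependence and the identical result with a second lot.

To check, run your C264A and wild-type reactions beside one without ATG3 and one with C264A but no liposomes. If the band persists in both omissions, it is neither mutant activity nor lipidation of your liposomes. Intact mass spectrometry can confirm the adenylate, which adds 329 Da.

If the band needs liposomes and floats with them in a density gradient, suspect contaminating active ATG3. Lipidation without added ATG3 would point to another reagent, particularly ATG7 purified from eukaryotic cells, so try another preparation. If lipidation requires our mutant, please send us the gel and both lot numbers so that we can investigate.

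Assuming it is the adenylate, you can keep using C264A as your control. Try less ATG7, a 10 to 60 minute time course and a 15% gel containing 6 M urea, which may separate the species. Your wild-type 70% could also include some adenylate, but do not simply subtract the 25%, since active ATG3 may consume the intermediate. Instead, pellet the liposomes before adding sample buffer (about 180,000 × g for 30 minutes), or float them if they sediment poorly. Run equal proportions of each fraction and divide the fast band in the liposome fraction by the total LC3B across all fractions.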